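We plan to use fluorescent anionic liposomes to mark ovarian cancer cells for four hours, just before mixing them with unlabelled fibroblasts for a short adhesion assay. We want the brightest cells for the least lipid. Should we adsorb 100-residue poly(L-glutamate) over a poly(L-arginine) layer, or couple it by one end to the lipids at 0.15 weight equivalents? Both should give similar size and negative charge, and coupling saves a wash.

I would adsorb it. Your options put the same molecule on a surface in two different postures, and size and charge won't tell you how a cell responds to either.

A chain lying in loops and flat stretches is thought to offer many side groups at once. Chains packed together and held by their ends probably form a water-rich brush that hinders contact. Since uncoated particles already stick to cells, a coating can take away binding that you would have had for free.

Your coupling recipe is close to the maximum loading for this polymer. In one ovarian cancer line, such grafts associate about ten times less than bare anionic liposomes, while the layered version associates about ten times more. Saving a wash could therefore cost you a hundredfold in signal above background, and dim cancer cells would be scored as fibroblasts. This is a fact about poly(L-glutamate), as lipid-anchored hyaluronan can increase uptake in liver cancer cells rich in its receptor, CD44.

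Put poly(L-arginine) on the anionic liposomes, wash, and then adsorb the poly(L-glutamate). Don't shorten the job by adsorbing straight onto cationic liposomes, which brings no improvement. Before the adhesion assay, give your own cells layered and bare particles at 1 µg/mL for four hours, including the graft if it still tempts you. Subtract autofluorescence, correct for particle brightness, and adopt the layered preparation if it clearly beats the bare one.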